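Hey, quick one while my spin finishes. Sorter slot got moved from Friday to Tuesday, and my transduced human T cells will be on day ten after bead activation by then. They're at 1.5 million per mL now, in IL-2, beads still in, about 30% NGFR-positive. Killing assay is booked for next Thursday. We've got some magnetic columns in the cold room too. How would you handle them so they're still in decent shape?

I'd take the beads out now, provided they've had at least 48 hours, and keep the cells expanding until Tuesday. Day ten is a perfectly good time to sort, and the main things to avoid are prolonged stimulation and overcrowding.

Assuming they're Dynabeads, pipette to break up the clumps and do two passes on the magnet. Reseed at 0.5 million per mL in fresh medium with your usual IL-2, typically 50 to 100 IU/mL. Feed every two days and keep them below about 2 million per mL. On Friday, split to 0.3 to 0.4 million per mL if nobody is in over the weekend. Treat your untransduced controls identically, and freeze some spare cells as insurance.

On Tuesday, sort live NGFR-positive singlets with a 100 micron nozzle into serum-rich medium. At 30% positive, budget six or seven million input cells per million you need back. Rest them at 1 million per mL with IL-2, and two days should be enough recovery for Thursday. Wash out the cytokine before the assay to limit background killing.

The columns are a good alternative if you also have anti-NGFR microbeads, or NGFR-PE plus anti-PE beads. I'd choose them if you need tens of millions of cells or the slot might slip again. Enrich on Friday, making sure all the activation beads are gone first, since they'll stick in the column along with any attached cells. Two sequential columns often give 90% purity or better, which is plenty for a killing assay. Keep the sorter booking until you've checked.

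Either way, recheck NGFR and viability on assay day, and set your effector-to-target ratios on live NGFR-positive cells, matching total T cell numbers in the controls.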